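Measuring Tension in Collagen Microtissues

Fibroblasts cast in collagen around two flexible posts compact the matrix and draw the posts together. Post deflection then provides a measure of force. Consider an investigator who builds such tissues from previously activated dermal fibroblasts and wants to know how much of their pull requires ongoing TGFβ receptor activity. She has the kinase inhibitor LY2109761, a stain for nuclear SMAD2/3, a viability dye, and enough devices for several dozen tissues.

It is tempting to apply one ample dose, verify that SMAD signaling is off in living cells, and call the remaining force receptor independent. This reasoning assumes that the inhibitor supplies no stimulus of its own. Yet LY2109761, which restrains collagen remodeling near 2 µM, can activate ERK and induce remodeling at 20 µM without added TGFβ. SMAD is silent and cells are viable at both concentrations. The dose must therefore be chosen from the mechanical response itself.

The investigator begins by measuring force with vehicle (C) and with TGFβ (T). Their difference defines the assay window.

She next measures force with TGFβ plus inhibitor (D) at 0.25, 0.74, 2.2, 6.7 and 20 µM, allowing 90 minutes of drug exposure before stimulation. DMSO is constant and never exceeds 0.2%. With few devices, 2 and 5 µM are reasonable choices, whereas 10 µM cannot be presumed safe. Crucially, companion tissues receive inhibitor alone, particularly at the highest concentration. Force above C in these tissues reveals stimulation by the compound.

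Fractional inhibition, (T − D)/(T − C), is plotted point by point before any fitting, because a monotonic model cannot show inhibition that appears and then disappears. SMAD activity, cell death and the ratio of phosphorylated to total ERK are measured in parallel. The working concentration is the lowest that silences SMAD and reduces force without activating ERK or killing cells.

Persistent force at a high dose calls first for a lower dose, and then for a nontoxic concentration of a MEK inhibitor such as PD0325901. Blocking MEK or ROCK suppresses remodeling from either stimulus, however, so only the titration and inhibitor-only tissues separate the two.

The evidence is narrow. GW788388 also shows a rebound, but the ERK link rests on LY2109761, with ERK measured in monolayers. Whether MEK activity is sufficient, and whether this occurs in vivo, are unknown. Each new device, cell source or inhibitor needs its own curve.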